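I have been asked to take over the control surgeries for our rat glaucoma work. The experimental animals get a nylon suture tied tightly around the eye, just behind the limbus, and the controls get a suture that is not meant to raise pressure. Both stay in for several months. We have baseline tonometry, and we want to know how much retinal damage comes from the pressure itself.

My controls have to stay normotensive for months, so I cannot judge them on the day of surgery. A loop resting flat can admit forceps and give a normal reading, yet roughly double the pressure within three to five weeks. It seems to tighten, even on fully grown eyes. Controls like that would lose ganglion cells and make our effect look smaller.

I will therefore tie them very loosely, so that I can see space between each exposed segment and the conjunctiva after the last throw. Anything lying flat gets redone. There is no established gap size, so I need to photograph some pilot eyes, follow them for at least five weeks, and copy those that stay normal.

Every group will have weekly tonometry, awake and at the same hour, until the end. I am fixing the rule now: at least 80% of a sham's readings must be under 20 mmHg, provided that cutoff suits our baselines. I will also inspect each eye's trend, report exclusions, and order spare rats, since even loose loops sometimes fail.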